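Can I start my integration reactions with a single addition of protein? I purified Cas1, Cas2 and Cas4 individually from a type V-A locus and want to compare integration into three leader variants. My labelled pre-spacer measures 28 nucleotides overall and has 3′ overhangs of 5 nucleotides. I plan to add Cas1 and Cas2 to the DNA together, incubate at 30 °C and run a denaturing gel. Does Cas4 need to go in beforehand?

Best answer: A hastily added Cas4 step could degrade good substrate and make your leaders look less active than they are. Order matters when long overhangs need trimming, because separately purified type V-A Cas1 can shut off Cas4, leaving no detectable integration. In that case, micromolar Cas4 must act alone first. Your pre-spacer, however, is already within the preferred 27–29 nucleotides, with overhangs of 4–6, so nothing needs cutting. Leave Cas4 out, add 1 µM Cas1 and 5–10 µM Cas2 together with the target, and incubate for 30 minutes as usual.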